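**Advice for users of the animal imaging core**

A hasty reader of a liver enzyme assay counts all the missing drug as metabolized. With poorly water-soluble drugs, much can be lost by other routes, and nobody knows why that loss varies between preparations. Each needs its own inactive control, and sometimes a direct measurement of products.

The same haste turns nitrite in a dilute bacterial culture into proof of benzene breakdown. Nitrite can build up while the benzene sits untouched, probably because other microbes are using vitamins in the medium. The benzene itself has to be measured.

In each case a background is being credited to the process of interest, and dominates when that process is slight. Keep this in mind for the following request.

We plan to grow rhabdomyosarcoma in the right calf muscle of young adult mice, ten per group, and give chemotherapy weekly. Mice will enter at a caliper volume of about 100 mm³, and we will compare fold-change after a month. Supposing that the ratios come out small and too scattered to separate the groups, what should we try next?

Before adding animals or raising the dose, question the denominator. It includes healthy calf, the counterpart of the drug lost without metabolism and the nitrite made without benzene. This could inflate baselines unevenly and make a useful treatment look inert. As with the enzyme preparations, one shared blank may not suit every animal.

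In mouse cheek muscle, readings around 100 mm³ can correspond to almost no tumor, and blinded repeats don't help. For the calf this remains a suspicion, so bring us a few injected and uninjected mice for blind caliper readings and MRI. If normal tissue accounts for much of the reading, repeat the experiment with enrollment, stratification and fold-change based on imaged volumes well above rescan error. If you cannot scan the cohort, randomize on a fixed day and replace fold-change with later absolute volume.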